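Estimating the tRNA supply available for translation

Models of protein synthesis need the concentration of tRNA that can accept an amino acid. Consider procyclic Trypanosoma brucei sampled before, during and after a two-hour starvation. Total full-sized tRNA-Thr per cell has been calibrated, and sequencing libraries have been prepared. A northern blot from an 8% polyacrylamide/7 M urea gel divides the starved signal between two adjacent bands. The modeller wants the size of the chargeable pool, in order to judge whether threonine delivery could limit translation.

The customary calculation multiplies the total by the upper band's share, assuming that the slower molecule retains its CCA tail. In this system, that yields the unchargeable pool, because tRNA-Thr runs higher after losing those three nucleotides. If the upper band held four fifths of the signal, the supply would be overestimated fourfold.

The ends must therefore be identified before any modelling. Deacylate the RNA and join an adapter to it with a splint that accepts only a complete tail. The band that shifts is intact, and it should be the lower one. Confirm that the other band survives mild alkali, fails to bind leader or trailer probes, and recedes on refeeding. Tailless reads should follow the same course, although library bias prevents a numerical match.

Once these agree, use the unligated signals:

Chargeable pool = total × intact / (intact + trimmed).

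Leave out the 3′ half. The result is an upper limit on charged tRNA, since an intact end may be empty. Other tRNAs in the model need separate assignments, as their order may differ.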